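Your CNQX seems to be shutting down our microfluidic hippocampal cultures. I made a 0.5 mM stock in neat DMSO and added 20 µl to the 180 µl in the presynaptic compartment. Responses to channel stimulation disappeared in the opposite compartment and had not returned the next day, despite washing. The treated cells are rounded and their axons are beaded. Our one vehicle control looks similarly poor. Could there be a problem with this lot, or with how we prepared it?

The likely cause is the DMSO. Adding 20 µl to 180 µl gives 50 µM CNQX but also 10% DMSO, about 100 times the usual 0.1% for neurons. Your vehicle control, although only one, points the same way, and CNQX does not normally cause rounding or beading. Nothing here suggests a bad lot. Damaged presynaptic axons explain the lost responses, and those cultures are unlikely to recover.

Make a 20 mM stock in DMSO and use 10 to 20 µM final, which is usually sufficient. For 20 µM, dilute 2 µl of stock into 198 µl of warm medium, mix well, then add 20 µl of that to the 180 µl in the compartment. This gives 0.1% DMSO. Alternatively, CNQX disodium salt dissolves in water. Test the drug and a matched vehicle on a few fresh cultures first.

Check which side you want to treat, too. CNQX confined to the presynaptic compartment should quiet that network while leaving responses to channel stimulation largely intact. To block those responses, apply it to the receiving compartment, where the relevant receptors are. Either way, keep the treated side's fluid level lower than the other's after the addition so that drug does not flow across.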